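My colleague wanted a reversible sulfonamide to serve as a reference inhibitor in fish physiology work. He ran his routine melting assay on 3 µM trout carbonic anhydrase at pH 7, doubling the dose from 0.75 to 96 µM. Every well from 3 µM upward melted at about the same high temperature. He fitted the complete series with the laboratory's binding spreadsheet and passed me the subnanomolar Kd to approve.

I would hold approval, because the inhibitor probably binds considerably tighter than he reports. His spreadsheet assumes that surplus ligand keeps raising Tm. When Tm stalls at 1:1, possibly through slow dissociation, each extra dose pushes the fitted Kd upward.

He should verify the active protein concentration, Pt, and sample 1.5–6 µM finely. Then he should pin the model to just the uninhibited midpoint and the first saturating concentration, Lt:

Lt = (Ku − 1)[Kd(Tm) + Pt/(2Ku)].

The unfolding constant Ku at Tm follows from that midpoint and fixed values of unfolding enthalpy and heat capacity change. A van 't Hoff correction with the binding enthalpy gives Kd at his working temperature. The other saturated wells should be shown unfitted.

Next he needs a weaker-binding run at pH 5, with its own unfolding parameters. I would accept roughly twofold agreement in

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))],

where pKs and pKz describe the sulfonamide and the trout enzyme's zinc-bound water. Since this empirical correction is not established for fish enzymes, he should also verify it calorimetrically near pH 10.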